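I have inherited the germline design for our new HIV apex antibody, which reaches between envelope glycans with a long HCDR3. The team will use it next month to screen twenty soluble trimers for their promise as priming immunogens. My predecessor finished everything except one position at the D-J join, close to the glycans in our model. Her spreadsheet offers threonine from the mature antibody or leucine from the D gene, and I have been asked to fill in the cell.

What catches my eye is that this position is junctional, so it will vary among vaccinees regardless of what our donor's ancestor carried. Threonine might exaggerate binding, and leucine might be uncommon too.

I will pull long HCDR3s matching the reverted D-J region from several unexposed people's deep repertoires, allowing any amino acid here. Each clonotype gets one count per donor. Whichever residue is most frequent goes in the cell, even a bulky one that could crowd a glycan. If it fails to recur across donors, I will mark the entry provisional.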